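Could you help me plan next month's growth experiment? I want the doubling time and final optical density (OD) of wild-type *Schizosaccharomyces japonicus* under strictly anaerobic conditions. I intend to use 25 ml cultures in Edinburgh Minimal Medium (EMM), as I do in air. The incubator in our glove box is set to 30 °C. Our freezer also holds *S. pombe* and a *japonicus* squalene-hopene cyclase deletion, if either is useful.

First establish that EMM sustains growth in your glove box. Wild type uses hopanoids in place of sterols and can achieve roughly aerobic rates in anaerobic EMM at 37 °C. Experience differs between laboratories, however, and the evidence on failure is thin. The cause has not been tested, so do not assume that temperature decides it.

1. Prepare EMM and yeast extract with supplements (YES), and purge the anaerobic portions of oxygen. Leave out ergosterol and Tween 80.
2. Grow overnight cultures in air at 30 °C in each medium.
3. In the box, inoculate precultures in the corresponding media and take them to the end of exponential phase. This dilutes aerobically made sterols and unsaturated fatty acids, which can make an unsuitable medium look adequate at first.
4. Dilute into fresh flasks, for example to OD 0.01, and follow them to plateau at your intended 30 °C. Run both media in air too.
5. Take your cyclase deletion or *S. pombe* through the same transfers. A few initial divisions are no concern, but persistent growth means you should look for oxygen contamination.
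6. Keep EMM if wild type grows steadily after the preculture. If it grows in aerobic EMM and anaerobic YES but not anaerobic EMM, the failure is probably specific to that medium in your setup.
7. In that event, use YES or, for a defined medium, yeast nitrogen base without amino acids. To the latter, add 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM disodium hydrogen phosphate, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine. This is the tested formulation, so include everything and restart from the overnight.
8. Plot ln(OD) against time and fit the exponential slope μ. Report ln(2)/μ as the doubling time, together with the measured lag and plateau. Anoxia changes cell dimensions, so back up precise comparisons with cell counts.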